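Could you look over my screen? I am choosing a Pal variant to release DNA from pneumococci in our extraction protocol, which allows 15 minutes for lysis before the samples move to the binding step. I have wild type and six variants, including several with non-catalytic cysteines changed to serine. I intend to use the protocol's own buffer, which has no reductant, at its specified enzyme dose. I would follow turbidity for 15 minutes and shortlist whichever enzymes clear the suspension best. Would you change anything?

Your run length is right. Stopping early causes trouble when the question is whether a variant has any activity. Without reductant, Pal mutants lacking non-catalytic cysteines can leave pneumococci almost unchanged for an hour or more and then lyse them rapidly, so that question calls for a recording of about three hours.

Your samples, however, move on at 15 minutes. An enzyme that starts after that releases nothing in time to help you, and a longer recording would not change your choice.

Divide one cell suspension among all the reactions. Keep the protocol's buffer, temperature and dose, since you want to know how each enzyme performs there. Include wild type and a sample without enzyme, because pneumococci lose some turbidity unaided. Record for 15 minutes and rank the enzymes by how far each has fallen below the untreated sample.

Describe any flat trace as showing no lysis within 15 minutes at the protocol's dose. Leave those variants off the shortlist, and take the best performers into the extraction.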